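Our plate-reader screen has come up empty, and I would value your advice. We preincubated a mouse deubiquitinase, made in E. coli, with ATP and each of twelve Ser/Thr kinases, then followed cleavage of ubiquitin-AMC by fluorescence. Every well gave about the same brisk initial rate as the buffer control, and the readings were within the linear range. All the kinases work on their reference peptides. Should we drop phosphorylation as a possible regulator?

Keep it on the table, because your buffer control may contain enzyme that is already activated. Kinases in the expression host can apparently phosphorylate a recombinant protein enough to support its activity. Your screen would then stay flat even with the right kinase present. How often this occurs is unknown, so check an intact mass if you can. If the enzyme is unmodified, your negative result stands for these conditions.

Otherwise, rebuild the screen around dephosphorylated enzyme.

1. Reserve some original stock. Expose the remainder to lambda phosphatase with 1 mM MnCl₂ at 30°C for two hours, alongside a phosphatase-free mock.
2. Repurify both, and verify phosphate loss by mass or by a phospho-blot normalized to loading.
3. Repeat the kinase panel on the treated enzyme, retesting hits against kinase-dead controls.
4. Compare initial slopes for original, mock, treated and rephosphorylated enzyme at matched concentrations.

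A kinase that restores both phosphate and lost activity is a candidate activator, and that recovery argues against handling damage. If fully dephosphorylated enzyme keeps its rate, cleavage of ubiquitin-AMC does not require phosphorylation.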